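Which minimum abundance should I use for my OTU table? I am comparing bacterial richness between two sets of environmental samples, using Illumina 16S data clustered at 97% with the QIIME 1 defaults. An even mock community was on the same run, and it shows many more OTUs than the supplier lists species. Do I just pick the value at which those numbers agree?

No, because that can strip real diversity from your samples. An even mock has no rare members to lose, but natural communities have many. Start by discarding OTUs whose summed count is under 0.00005 × total reads. Compare retention in your actual samples at higher and lower values, and relax the filter if credible, locally abundant OTUs vanish.

Should a several-fold excess remain in the mock, look for missed chimeras and cross-contamination, and switch pipeline. QIIME 1's default, uclust, can produce hundreds of artefactual OTUs. Expect far fewer from UPARSE, mothur or denoising.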